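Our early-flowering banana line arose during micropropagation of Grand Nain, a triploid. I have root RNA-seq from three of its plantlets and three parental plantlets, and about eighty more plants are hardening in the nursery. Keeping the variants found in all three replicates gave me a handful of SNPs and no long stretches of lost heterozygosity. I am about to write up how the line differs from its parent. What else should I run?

Keep those SNPs as candidate markers, but repeat the search for large losses one plantlet at a time. Cultured bananas can be chimeric or carry different deletions, so your filter could have erased one present in most of the nursery. Plot each sample's allele fractions at sites heterozygous in every parental replicate. Follow up any run of adjacent genes where alleles fade or vanish, even in a single plantlet. Verify allele loss and copy number in DNA, then genotype roots, rhizomes and leaves from dozens of nursery plants alongside the parent.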